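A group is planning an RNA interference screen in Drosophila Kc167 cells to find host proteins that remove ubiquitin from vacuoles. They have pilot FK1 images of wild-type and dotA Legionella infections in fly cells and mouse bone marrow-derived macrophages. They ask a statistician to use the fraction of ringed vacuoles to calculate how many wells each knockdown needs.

A ring is visible only when it stands out from the cytosol, whose polyubiquitin FK1 also stains.

**1. What must precede the power calculation?**

The group must show that the baseline is measurable, since extra wells cannot recover hidden rings. They should compare wild type with dotA in intact cells, imaging both hosts identically without saturation. Clear separation means they can use the pilot counts.

**2. Should they expect trouble?**

They should not assume it. Intact mouse macrophages and U937 cells typically yield roughly 55–80% positive wild-type vacuoles. Findings on U937 masking are mixed, and evidence for it in Kc167 is very thin, so their own controls must decide.

**3. What if bright cytosol makes the positive control unreadable?**

They need a new pilot, because no correction factor exists. They should rupture both hosts gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, clear the nuclei, and centrifuge the vacuoles onto coated coverslips before fixing and staining. If macrophage scores are preserved and dotA stays negative, this preparation can supply the baseline and the screen's readout.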